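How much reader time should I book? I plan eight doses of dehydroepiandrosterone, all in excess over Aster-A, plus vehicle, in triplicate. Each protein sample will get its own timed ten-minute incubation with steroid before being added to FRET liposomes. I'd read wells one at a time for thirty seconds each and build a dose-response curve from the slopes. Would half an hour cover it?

Best answer: Unequal waiting times are the usual objection to reading wells in turn, but your individually timed incubations take care of that.

Your schedule does assume that the opening rate persists, although the inhibitor only meets membranes at time zero. Anything lipophilic can migrate when lipid becomes available, and its target's activity will then drift upward after you've stopped watching.

Aster premixed with steroid does recover, probably for that reason. It barely moves sterol at first, then speeds up steeply, and higher doses postpone the change. Thirty-second reads could give you beautifully agreeing triplicates that all exaggerate sustained inhibition.

Change the setup before booking. Put the steroid in with the liposomes for two minutes, then start with protein at about 125 nM, which gets rid of nearly all the lag. Read a whole dose series together, with protein-free controls, every ten seconds for at least ten minutes. Include one series in your original order for comparison. That makes four runs, so book about ninety minutes to allow for setup and for extending traces that are still accelerating. When fitting, leave maximum inhibition free, as it stays below 100% with either order.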